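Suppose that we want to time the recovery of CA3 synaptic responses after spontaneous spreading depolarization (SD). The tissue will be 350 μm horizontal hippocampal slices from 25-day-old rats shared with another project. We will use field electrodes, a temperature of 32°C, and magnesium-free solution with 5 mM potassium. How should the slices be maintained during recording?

Notice that availability has chosen the animal, while the measurement requires an event that we don't directly control. An induction method is dependable only in certain pairings of organism and equipment, so fixing one restricts the other.

Here the tempting choice is submersion with two-sided flow, which yields SD in about 80% of mouse slices. For reasons still unproven, even young rat slices respond instead with seizure-like events, about 75% of the time, and rarely if ever with SD. We would have no recovery to time.

The chamber must therefore suit the species. For spontaneous SD in rats, use a true interface chamber, which accommodates field electrodes well. Record DC potential in CA3 for the full hour to identify SD, and establish its incidence locally before fixing the sample size. Should submersion become necessary, either trigger SD with focal potassium or obtain mice and superfuse both faces.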